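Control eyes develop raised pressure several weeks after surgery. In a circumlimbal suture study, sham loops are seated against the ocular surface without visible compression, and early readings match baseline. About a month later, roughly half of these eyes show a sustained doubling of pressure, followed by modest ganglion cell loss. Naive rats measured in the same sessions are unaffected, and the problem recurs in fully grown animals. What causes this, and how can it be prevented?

My best bet is that the sham loops are too snug. A loop that merely lies flat leaves pressure normal at first but appears to tighten over three to five weeks, turning a sham into a gradual version of the real operation. Why it tightens is uncertain, though fibrosis around the thread and knot could contract and obstruct episcleral drainage. Normal naive readings argue against tonometer drift, recurrence in adults makes growth into the loop unlikely, and the cell loss suggests the pressure is real.

Tie shams very loosely, with visible gaps between thread and conjunctiva after the final throw, and redo any that lie flat. Room for a forceps tip is not enough, since snug loops allow that too. Tie over a spacer to keep the slack consistent. Use 8-0 monofilament nylon with shallow conjunctival passes, avoid the episcleral veins, and trim the knot closely.

The next possibility is that the loop migrates and binds across the limbal vessels, which five or six evenly spaced anchors should prevent. Chronic irritation from an exposed or infected knot could also contribute, so cover it with conjunctiva and give a short course of topical antibiotic. Avoid prolonged steroids, which can raise pressure themselves.

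To distinguish these, compare affected and unaffected shams under the microscope. A buried thread in a new groove suggests tightening, a displaced loop suggests migration, and focal redness or discharge points to the knot. Then cut the loop in a few affected eyes. A pressure fall within days implicates constriction, while persistent elevation suggests scarred outflow or a closed angle, which limbal sections can help separate.

Before the next cohort, pilot slack loops for at least six weeks, with weekly photographs and twice weekly pressures at a fixed time of day, and copy the gaps that keep pressure normal. If they still drift, place the sham suture and remove it immediately, accepting that this no longer controls for retained thread. Even loose loops sometimes raise pressure, so allow spare animals and monitor to the endpoint. Keep a naive group and set a pressure exclusion rule in advance, such as requiring at least 80% of each sham's readings to be below 20 mmHg. Report the current hypertensive shams separately, since pooling them would understate the model's effect.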